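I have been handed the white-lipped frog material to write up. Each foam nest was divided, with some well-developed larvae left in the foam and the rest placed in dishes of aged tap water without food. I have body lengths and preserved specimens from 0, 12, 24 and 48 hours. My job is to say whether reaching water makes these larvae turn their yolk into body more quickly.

Lengths cannot answer that, since unfed larvae may still graze biofilm. Two days could leave them passing feces while their nestmates remain full of yolk. I will first open both groups under the microscope and score yolk, foreign material and feces separately at each age. Only samples preceding the first foreign material can support a yolk explanation. If a length gap emerges later, I will call it greater growth in water, possibly from yolk, feeding or both. How much such grazing contributes is unknown, so full guts would not prove it responsible.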